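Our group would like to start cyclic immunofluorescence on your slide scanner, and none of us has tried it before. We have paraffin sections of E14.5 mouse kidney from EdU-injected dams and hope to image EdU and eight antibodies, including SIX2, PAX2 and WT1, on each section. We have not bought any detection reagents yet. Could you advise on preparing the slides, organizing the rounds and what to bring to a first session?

I'd plan three antibody rounds with stripping in between, followed by the EdU click, with DAPI throughout for alignment. Unconjugated primaries and fluorescent secondaries give useful amplification for transcription factors, and stripping lets you reuse a host species. That matters because common SIX2, PAX2 and WT1 antibodies are all rabbit. Bleaching with directly conjugated antibodies is the alternative if stripping damages your sections, though signals are weaker. Keep the click last in that case too. It still works after borohydride bleaching, but clicked EdU, at least with AZDye 488, survives the bleach and would mimic a later nuclear marker in its channel.

For slide preparation:

- Use 4 to 5 µm sections on charged slides, baked for an hour at 60°C.
- Dewax and retrieve for 20 minutes at about 95°C, comparing citrate pH 6 with Tris-EDTA pH 9 to find one that suits the panel.
- Block in 5% donkey serum, then apply primaries overnight at 4°C and secondaries at 1:500 for an hour.
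- Mount in a nonhardening glycerol medium, and let coverslips float off in PBS, since prying tears embryonic tissue.

Put one rabbit antibody in each round, for example SIX2, then PAX2, then WT1, alongside one or two antibodies from other hosts. Weak or fragile targets go first. Reserve 488 for abundant markers, because embryonic red cells autofluoresce strongly there. Strip with SDS and 2-mercaptoethanol buffer for 30 minutes at 56°C in a fume hood, then wash extensively. On a control slide, reapply secondaries alone and rescan to confirm that the primaries are gone.

Once the scanner's filters are confirmed, buy cross-adsorbed donkey secondaries in 488, 555 and 647, DAPI, and a 647 EdU imaging kit. Test each antibody singly, then take two spare slides through every round before committing your samples.

For the first session, please bring:

- Your pilot slides, stained for round one.
- Unstained, secondary-only and single-antibody controls.
- A section clicked for EdU alone, ideally with an uninjected control.
- Your panel list and a large external drive.

Allow about two days per round, and save the scan regions and exposures so that each slide is imaged consistently.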